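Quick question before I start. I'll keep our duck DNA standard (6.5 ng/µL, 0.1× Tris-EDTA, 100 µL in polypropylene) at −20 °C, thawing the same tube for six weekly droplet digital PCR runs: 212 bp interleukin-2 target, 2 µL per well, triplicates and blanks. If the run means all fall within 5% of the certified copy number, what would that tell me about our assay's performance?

Let's start with what goes into a well. Taking a duck haploid genome as roughly 1.2 pg, our 13 ng supplies about 11,000 copies, comfortably within the droplet range. Counting error is then roughly 1–2% per well, so 5% is a meaningful, achievable window. Six triplicate runs use only 36 µL, so we have enough.

Could six thaws cost us copies? Freezing can break long DNA, but we lose a copy only when damage falls within our 212 bp target. To lose 5%, we would need about one break every 4,000 bases, far more than a few thaws of clean, buffered DNA should cause. Adsorption to the tube is also minor with 650 ng present, provided we thaw fully and mix before sampling.

Could real losses be hiding an assay that reads high? Cumulative damage would give us a downward trend, whereas a calibration bias would stay constant and show in the first run. The two could not neatly cancel across all six weeks.

So we can take that result at face value. The assay agrees with the certified value to within 5%, subject to the certificate's own uncertainty, and has good week-to-week precision, which we can report as the coefficient of variation of the six means. It also supports the standard being stable under this handling. That conclusion covers clean duck DNA at this concentration, while detection limit, species specificity and extraction recovery need their own tests. We can go ahead with the single tube.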